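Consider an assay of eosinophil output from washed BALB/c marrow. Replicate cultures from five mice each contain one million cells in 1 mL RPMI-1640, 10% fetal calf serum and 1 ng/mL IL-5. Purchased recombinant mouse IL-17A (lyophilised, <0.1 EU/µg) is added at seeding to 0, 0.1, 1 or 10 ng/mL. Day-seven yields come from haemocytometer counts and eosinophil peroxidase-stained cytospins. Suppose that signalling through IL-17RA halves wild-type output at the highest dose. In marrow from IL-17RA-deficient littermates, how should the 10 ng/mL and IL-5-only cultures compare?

IL-17A needs IL-17RA to signal, and the deficient marrow lacks it on both progenitors and accessory cells. IL-5 uses its own receptor, so it will still drive eosinophil production. Any remaining effect of the added protein would have to come from something else in the vial.

Endotoxin is the natural candidate, since marrow can respond to it through TLR4 without IL-17RA. However, the highest dose puts only 0.01 µg of protein into each 1 mL culture. At less than 0.1 EU/µg, that adds under 0.001 EU/mL, or roughly 0.1 pg/mL of lipopolysaccharide. This is far below the concentrations expected to shift eosinophil output, and probably less than the serum contributes to every culture, so it can be set aside.

The suppression seen in wild-type marrow should therefore disappear. Comparing each deficient mouse's cultures with its own IL-5-only baseline, the ratio should be about 1 instead of 0.5. The 10 ng/mL and IL-5-only cultures should yield the same number of eosinophils on day seven, within ordinary counting and replicate variation.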